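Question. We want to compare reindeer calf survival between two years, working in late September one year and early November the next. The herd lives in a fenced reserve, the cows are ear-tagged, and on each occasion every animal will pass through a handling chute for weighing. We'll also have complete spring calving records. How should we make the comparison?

Best answer. Mistaking large calves for cows is the usual worry, but your tags settle that. The differing months do recall a problem in wild caribou, where observed calf:cow ratios can rise through autumn despite deaths, possibly because mothers join visible groups late. There, a later survey can't be presumed conservative, and the date effect must be estimated with its uncertainty. But that requires some animals to go unseen, and all of yours go through the chute.

Use the straightforward calculation, with no visibility adjustment. Divide autumn calves per cow by spring calves per cow or, if cows have died, simply divide calves remaining by calves born. State the interval each figure covers. In your herd, November really is the harder test, because the calves have had longer to die.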